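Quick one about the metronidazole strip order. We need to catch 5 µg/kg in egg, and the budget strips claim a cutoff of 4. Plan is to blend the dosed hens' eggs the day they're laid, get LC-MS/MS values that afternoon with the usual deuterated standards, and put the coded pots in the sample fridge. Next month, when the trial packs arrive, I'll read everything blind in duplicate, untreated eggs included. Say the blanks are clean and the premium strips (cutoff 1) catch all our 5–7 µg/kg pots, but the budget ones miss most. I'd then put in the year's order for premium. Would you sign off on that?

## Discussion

The reference measurement looks sound, since deuterated standards should handle recovery and matrix effects. Blind duplicates and clean blanks deal with reader bias and false positives. Dosed hens also put hydroxymetronidazole into their eggs, but any cross-reaction would add signal, so it would not explain misses at a measured parent concentration above the cutoff.

That leaves the month between measuring and testing. A pot at 5 µg/kg needs to lose only 20% to reach the budget cutoff, and one at 7 needs to lose about 43%. Over thirty days, that is just 0.7 to 2% a day. The premium strips would keep reading positive until 80 to 86% had gone. So a half-life anywhere from about two to five weeks would give your predicted result even if both products performed exactly as claimed.

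Is such a loss plausible? Metronidazole is fairly stable in clean solution in the dark, but blended raw egg is not sterile, and blending weakens the white's antimicrobial protection. Cold-tolerant bacteria can grow substantially in a month, and microbial reduction of the nitro group destroys the drug. I don't know the rate in your pots, but I consider losses of that size a real possibility. Neither the blanks nor the premium positives would expose them.

So I wouldn't sign off on that evidence, because you could be rejecting the budget strips for correctly reading samples that had fallen below 4. Freeze single-use aliquots on blending day, protected from light and ideally at minus 80 °C, then repeat the LC-MS/MS on the thawed material the day you read the strips. If the budget strips still miss most pots confirmed at 5 to 7 µg/kg, order the premium ones.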